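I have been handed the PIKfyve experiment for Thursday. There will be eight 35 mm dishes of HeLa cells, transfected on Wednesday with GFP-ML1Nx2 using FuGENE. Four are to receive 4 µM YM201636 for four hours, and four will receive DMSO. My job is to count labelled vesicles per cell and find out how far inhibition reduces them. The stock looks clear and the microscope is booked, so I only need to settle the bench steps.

Most people would just swap in the drug medium. That leaves transfection reagent behind, however, and YM201636 can precipitate with it, so surviving puncta might only reflect underdosing. Vacuoles would not reassure me, as even 100 nM has mild effects.

I will rinse all eight dishes at least three times with 2 mL of warm complete medium, then add drug or DMSO in fresh medium. That number is only a bench precaution, so I will compare drug and vehicle dishes for crystals, and repeat with extra rinses if any appear.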